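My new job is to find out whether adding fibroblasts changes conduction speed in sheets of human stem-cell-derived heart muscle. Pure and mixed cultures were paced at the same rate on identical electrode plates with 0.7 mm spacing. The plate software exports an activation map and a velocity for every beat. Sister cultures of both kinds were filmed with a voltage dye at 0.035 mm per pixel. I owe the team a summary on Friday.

Before I average those velocities, I need to think about what happens between electrodes. Excitation may weave around fibroblast patches. The plate would merge the variously directed activation-time gradients into one shallow slope, which reads as a fast, flat front. Mixed sheets could gain more apparent speed than pure ones, hiding or even reversing a difference in local conduction. Tidy plate maps can't tell me, because they have already lost the detours.

My plan is to pool the dye signals into progressively larger pixels, from 0.035 through 0.07, 0.14 and 0.35 to 0.7 mm. Each time, I'll pick activation times T again and compute v = 1/‖∇T‖. I'll also track planarity, ‖Σu‖/Σ‖u‖, from the phase optical-flow vectors u. A second activation detector will show whether my timing rule matters.

An ordering that lasts down to the smallest pixels goes into the summary. One that switches gets reported with its spacings. I can't borrow a safe spacing or correction from brain recordings, so these curves must show whether our cultures are affected.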